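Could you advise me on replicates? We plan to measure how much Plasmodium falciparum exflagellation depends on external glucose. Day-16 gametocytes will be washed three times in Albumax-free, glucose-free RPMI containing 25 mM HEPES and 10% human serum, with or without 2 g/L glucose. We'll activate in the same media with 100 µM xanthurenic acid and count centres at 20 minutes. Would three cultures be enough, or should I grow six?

Before choosing a number, consider that you are adding a common substance to a mixture that includes a body fluid. If the fluid already provides it, the untreated group is treated too, and replication cannot recover the lost contrast. Immunologists meet this when they feed a self protein to dendritic cells and see little extra T cell response, probably because the unfed cells already display pieces of their own copy.

Serum holds about 5 mM glucose, so your unsupplemented arm would contain about 500 µM. Exflagellation is half-maximal near 100 µM and saturates near 300 µM. Even six cultures would tell you, wrongly, that glucose is dispensable.

Don't drop the serum altogether, though. Exflagellation then varies widely between experiments even with ample glucose, apparently because it needs some other serum component. Use 0.1% serum, or 10 µL per 10 mL, in all three washes and the activation medium. That brings only about 5 µM glucose, and supports full exflagellation with added glucose and none without. Start with at least three independent cultures, checking in each that the glucose arm matches a control with glucose and 10% serum, and that the other arm has no centres.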